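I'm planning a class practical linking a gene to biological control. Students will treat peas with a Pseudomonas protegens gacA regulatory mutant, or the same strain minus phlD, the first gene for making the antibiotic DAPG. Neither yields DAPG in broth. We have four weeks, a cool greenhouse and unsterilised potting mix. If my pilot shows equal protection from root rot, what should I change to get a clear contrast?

**Best answer**

Notice that you are removing one contributor while scoring only the end result. If something else covers for it, the contrast vanishes however many replicates you add. Some protein-degrading drugs illustrate this: they enlist two cellular enzymes, yet a variant that enlists just one can be equally potent. It probably builds up more inside cells, masking the lost route.

For you, the cover may be phloroglucinol from the mix or its inhabitants. That is the compound PhlD normally provides, and even gacA mutants can convert it to DAPG. The evidence in soil is thin, but your class could wrongly learn that DAPG does nothing.

Since deleting phlD cannot exclude DAPG in pots, try an in-frame deletion of the downstream gene phlA in the gacA background. Pilot it beside both existing strains, because your mix may behave differently. Add plates with and without 50 µg/mL phloroglucinol, plus solvent and phloroglucinol-only controls, and check inhibition and DAPG. Feeding should rescue your original pair and leave the new mutant without DAPG.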